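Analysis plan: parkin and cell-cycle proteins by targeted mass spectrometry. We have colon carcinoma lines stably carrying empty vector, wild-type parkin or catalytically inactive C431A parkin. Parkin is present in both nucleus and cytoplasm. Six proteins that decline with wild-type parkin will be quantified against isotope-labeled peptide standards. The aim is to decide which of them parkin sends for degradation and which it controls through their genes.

A hasty analysis would list every protein restored by C431A as a degradation substrate, including any controlled entirely by transcription. Changing the catalytic cysteine can disable parkin's repressor function too, and peptide intensities cannot distinguish the two losses.

We will therefore classify targets using intact parkin with an N-terminal nuclear export signal (NES). Imaging and fractionation must show nuclear depletion, and wild-type (WT) expression will be matched to the fusion. With empty vector (EV) as the baseline, we will calculate R = (EV − NES)/(EV − WT) from normalized abundances and measure each transcript in every line.

R near zero with restored mRNA will support repression, provided the fusion still lowers another target. R near or above one will indicate that a cytoplasmic mechanism suffices, with dual control likely if only WT lowers the mRNA. Intermediate values may reflect both mechanisms or incomplete export.

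Assignments will remain provisional until promoter and half-life assays agree, because this approach has little validation and would miss degradation inside the nucleus.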